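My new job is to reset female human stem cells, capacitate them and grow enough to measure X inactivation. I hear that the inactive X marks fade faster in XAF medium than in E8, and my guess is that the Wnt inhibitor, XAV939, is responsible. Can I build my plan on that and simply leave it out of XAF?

That difference comes from growing cells in two whole media that differ in many ingredients, so I cannot blame XAV939. The cause is unknown, and omitting it might achieve nothing. What I can rely on is that chemically reset H9-EOS cultures lose XIST by about seven weeks in XAF and keep it longer in E8. I will count erosion as loss of both XIST and H3K27me3, since XACT can coexist with them. I will expand in E8 and harvest early, keeping a small XAF culture to check the advantage in my line.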